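**Can a stronger treatment give a worse preparation?**

In yeast, nicking the DNA on both sides of a row of repeated genes can add copies. Yet two efficient nicks can add fewer than an efficient nick paired with a weaker one, possibly because simultaneous breaks obstruct repair.

In blood analysis, centrifuging removes platelets that inflate readings of the lipid sphingosine 1-phosphate. A moderate spin does this well. A long, hard spin nudges the reading back up, perhaps because squeezed red cells leak their own supply.

The mechanisms differ, but in both the best result comes short of full force.

**Exercise**

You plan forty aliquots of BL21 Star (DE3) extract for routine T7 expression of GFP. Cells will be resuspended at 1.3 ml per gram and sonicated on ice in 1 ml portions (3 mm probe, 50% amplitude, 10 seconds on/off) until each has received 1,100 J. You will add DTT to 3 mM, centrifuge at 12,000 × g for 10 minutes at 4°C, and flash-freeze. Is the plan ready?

**Solution**

The plan drives one step hard with no intermediate setting for comparison, and a step driven past its peak starts undoing its own work. Sonication corresponds to nicking strength or spin force, and active extract to added copies or clean plasma. For this setup the peak is near 540 J/ml. At 1,100 J/ml, all forty aliquots would underperform.

The parallels suggest only easing off, but extract also allows a repair afterwards. Whether you need this run-off step depends on the dose, so the strain's reputation for doing without it is not enough. Amend the plan in one of two ways.

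- Preferably, stop at 540 J per portion and freeze directly after clarifying.
- If you retain 1,100 J, incubate the clarified supernatant at 37°C for one hour, repeat the spin and freeze the new supernatant. This restores activity even for T7 templates, though not necessarily all of it.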